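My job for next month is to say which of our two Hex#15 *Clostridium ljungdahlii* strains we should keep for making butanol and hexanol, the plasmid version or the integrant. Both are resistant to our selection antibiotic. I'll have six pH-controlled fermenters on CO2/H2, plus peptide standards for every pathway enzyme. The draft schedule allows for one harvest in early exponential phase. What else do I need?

Enzyme totals that match early can be nearly threefold apart by stationary phase, with the plasmid strain falling and the integrant rising. One harvest could hand me a false tie.

So I need a pilot to locate each plateau, then triplicates sampled in early exponential and early stationary phase. Gas, pH and antibiotic must match, or I'll be comparing treatments as well as strains. Late enzyme levels probably account for the production gap, but I'll use them only for interpretation. I'll keep the strain with the higher titer once production stops rising.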